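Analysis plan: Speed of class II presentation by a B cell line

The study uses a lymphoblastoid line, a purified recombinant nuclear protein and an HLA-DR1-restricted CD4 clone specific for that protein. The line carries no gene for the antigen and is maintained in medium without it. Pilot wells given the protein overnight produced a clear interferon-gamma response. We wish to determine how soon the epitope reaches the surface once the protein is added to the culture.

Run a conventional time course from protein addition, with no pretreatment. Cold acid stripping, at pH 3.1 for 20 minutes, is useful when cells already display a class II epitope and its replacement must be timed. In that setting, substituting gene induction can add days while intracellular protein builds up. These cells start without the epitope and receive finished protein by endocytosis, so there is nothing to clear and no wait for expression.

Cells will receive one fixed protein concentration and be collected at 0, 1, 2, 4, 8, 12 and 24 hours. Each sample will be washed, fixed for 10 minutes in 1% paraformaldehyde, quenched for 10 minutes in 0.2 M glycine and washed again. Cells fixed before protein exposure will reveal any contaminating free peptide.

We will measure interferon-gamma after 18 hours, using 100,000 targets and 2,000 T cells per well, with a peptide titration to exclude saturation. After subtracting the response to unfed cells, we will report the earliest reproducible signal and the time to half the maximum observed response.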